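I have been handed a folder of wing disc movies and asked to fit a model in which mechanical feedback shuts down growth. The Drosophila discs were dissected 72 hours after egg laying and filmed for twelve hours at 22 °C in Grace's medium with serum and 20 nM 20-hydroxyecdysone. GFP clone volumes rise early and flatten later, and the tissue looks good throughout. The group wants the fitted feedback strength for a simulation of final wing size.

The feedback parameter will come almost entirely from the flattening, so I need to know whether that belongs to the disc or to the dish. This medium was designed mainly around older discs, and good morphology does not show that young ones are growing properly. Extracellular adenosine can restrain fly cell proliferation, and an explant has lost the larva's supply of deaminases. My model would absorb any such effect and label it mechanics.

Before fitting, I will ask for a run with adenosine deaminase (ADA).

1. We will induce sparse cytosolic GFP clones 12 hours ahead of dissection.
2. We will filter 47 ml of Grace's buffered with 5 mM Bis-Tris at pH 6.6–6.7, then add 2.5 ml of fetal bovine serum, 0.5 ml of 100× penicillin-streptomycin and, on the day, 20-hydroxyecdysone to 20 nM.
3. Siblings will go directly into vehicle or 8.3 ng/ml ADA. That dose takes 41.5 µl of fresh 10 µg/ml enzyme per 50 ml. I will skip methoprene, which reportedly did not help.
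4. We will hold discs under porous polycarbonate on roughly 50 µm spacers and take stacks at 1 µm spacing every 10 minutes, staying within twelve hours at 22 °C. Unimaged siblings will check for phototoxicity.
5. I will segment in three dimensions, average three consecutive frames per hourly volume, plot ln(V₂/V₁)/(t₂ − t₁), and score late mitoses.

If growth lasts longer with ADA, the old plateau depended on the medium and I cannot use it to estimate feedback. That would still not prove adenosine caused it. If nothing changes, I will examine oxygen, compression and insulin signalling before accepting an intrinsic limit.

The case for ADA rests on qualitative experience, so I cannot apply a correction factor to the existing movies. I will log the specific activity, titrate if needed, and hold the simulation until we have new curves.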